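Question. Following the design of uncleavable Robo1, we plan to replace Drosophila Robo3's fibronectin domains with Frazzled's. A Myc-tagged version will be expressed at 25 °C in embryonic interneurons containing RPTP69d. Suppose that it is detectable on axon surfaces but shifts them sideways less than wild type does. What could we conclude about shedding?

Model answer. The inference rests on a borrowed alteration being selective, yet activities housed together are often lost together. Disabling a secretory protein's export motif, for instance, can also block nearby sugar attachment in vitro, possibly by hindering enzyme recognition.

Here the swap removes detectable binding to RPTP69d, which increases surface Robo3. Visible staining does not exclude reduced delivery, so weak repulsion could falsely implicate shedding. Moreover, the chimera is cleaved normally in cultured cells. Nothing about shedding follows.

Map Robo3's cleavage site directly, and try small substitutions around it. Screen for reduced cleavage, retained Slit and RPTP69d binding, and a normal RPTP69d-driven rise in surface-to-total receptor. Make flies only with variants that pass, and recheck cleavage in neural tissue.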